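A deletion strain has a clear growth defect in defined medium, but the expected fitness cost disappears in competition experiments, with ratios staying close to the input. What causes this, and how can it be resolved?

The likeliest cause is cross-feeding: the wild type releases something the mutant lacks, such as an amino acid, vitamin, siderophore or extracellular enzyme, and rescues it in the shared culture. The quickest test is to grow the mutant alone in filtered wild-type spent medium mixed 1:1 with fresh medium, using mutant spent medium as the control. Run monocultures alongside the competition, from the same precultures and in identical vessels.

These are the causes to consider, in order:

1. The wild type supplies the missing product. Rescue by its spent medium alone supports this, although an unstable or rapidly consumed product can be missed. Compete at mutant frequencies of 10%, 50% and 90%, expecting the cost to grow as the mutant becomes common. To minimize sharing, start at about 1,000 cells/mL and transfer before the culture reaches about a million per mL.

2. The competition conditions hide the defect. If the parallel mutant monoculture also grows well, suspect nutrients carried over from rich medium. Wash the cells twice and preculture both strains separately in defined medium.

3. The assay misses the affected part of growth. A 1:100 dilution allows only 6.6 generations, and a lower final yield alone may cost little in a mixture. Compare lag, rate and yield, check OD against viable counts, and follow the ratio for 20 to 30 generations.

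4. The readout is biased. A costly marker in the reference strain can cancel the difference, while clumping or misclassification distorts counts. Measure known mixtures and swap the markers.

Use at least four independent cultures, and estimate selection from the slope of the log ratio against generations. If the result remains unclear, grow the strains across a 0.2 µm membrane to test for continuous exchange, and complement the deletion to confirm that it causes the original defect. If cross-feeding holds up, report both results, since the cost really does depend on the mutant's neighbors.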